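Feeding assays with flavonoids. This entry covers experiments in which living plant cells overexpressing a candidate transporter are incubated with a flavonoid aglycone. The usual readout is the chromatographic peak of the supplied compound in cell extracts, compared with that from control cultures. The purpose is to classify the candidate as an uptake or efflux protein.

Living plant cells can rapidly glycosylate aglycones, hiding most of their content from this readout.

1. Quantify parent and conjugates together, because efflux can raise the free compound while emptying the larger glycoside store.
2. Analyse the medium likewise, because exported material should appear there.
3. Check the combined moles against the dose, because unequal losses imitate transport.
4. Divide the cellular total by the combined total. Relative to matched controls, a lower value with more outside indicates net efflux, and the reverse indicates uptake. Never classify from the cellular parent alone.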